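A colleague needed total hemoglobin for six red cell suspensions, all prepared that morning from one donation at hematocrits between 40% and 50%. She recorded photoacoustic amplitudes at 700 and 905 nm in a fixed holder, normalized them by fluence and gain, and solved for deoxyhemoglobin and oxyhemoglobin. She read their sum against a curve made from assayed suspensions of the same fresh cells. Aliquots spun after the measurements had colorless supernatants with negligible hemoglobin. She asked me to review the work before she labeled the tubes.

I first considered whether the hemoglobin was in the same physical state in her samples and her standards. That matters when some of the cells in concentrated blood have burst. Near-infrared amplitude then falls even though all the hemoglobin remains in the tube, and the apparent total roughly follows the intact cells. A curve made from undamaged cells would understate the true concentration of such a sample.

Her supernatants settle the matter. Lysis sufficient to affect these readings would have turned them plainly red, and she spun the aliquots after measuring, so the check also covers damage in the holder. Both samples and standards contained intact cells, and her ordinary calibration applies.

I therefore followed her calculation as written. At each wavelength, normalized amplitude equals εHb·a + εHbO2·b, where the ε values are extinction coefficients. Solving the pair gives a + b, which the standard curve converts to concentration. I confirmed that her standards spanned the sample readings and told her to label the tubes with the values she had calculated.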